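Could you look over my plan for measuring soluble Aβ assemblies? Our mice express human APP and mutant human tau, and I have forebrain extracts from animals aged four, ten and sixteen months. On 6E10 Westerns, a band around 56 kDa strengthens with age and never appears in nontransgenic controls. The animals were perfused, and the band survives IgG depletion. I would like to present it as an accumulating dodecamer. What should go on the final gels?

Your most important addition is lysate from a mouse expressing human tau without human APP. Such tissue can give a 6E10 band near 55 kDa, possibly by cross-reaction with tau. Tau would also accumulate with age, survive perfusion and IgG depletion, and be missing from nontransgenics, so your observations fit either explanation.

Match this control for age, region, extraction and, if possible, tau isoform and mutation. Run it alongside your samples, an APP-only transgenic, matched wild-type and synthetic Aβ. Probe duplicates with secondary alone and for total human tau. Trust a blank tau-only lane only if its tau level equals or exceeds that of your samples.

If that lane shows a primary-dependent band comigrating with tau, leave your matching band out of Aβ totals until it is identified. Avoid subtraction, since lines differ in tau expression. Then compare tau depletion with mock depletion, and try Aβ40 or Aβ42 end-specific antibodies. This precaution rests on an unconfirmed observation in one tau line, so let your own controls decide.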